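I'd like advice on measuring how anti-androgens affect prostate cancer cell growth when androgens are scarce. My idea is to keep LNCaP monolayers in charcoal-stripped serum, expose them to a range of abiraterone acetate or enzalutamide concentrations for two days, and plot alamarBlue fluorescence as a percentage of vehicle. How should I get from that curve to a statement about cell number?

Taken at face value, that curve would say the drugs stimulate growth. Both increase alamarBlue fluorescence dose-dependently in this setting, yet DNA and ATP are unchanged or a little lower. Brighter wells therefore do not hold more cells.

Build your curve from PicoGreen DNA, with CellTiter-Glo ATP on a parallel plate, since both assays require lysis. Neither gives the spurious increase. How closely they match actual counts here is still an open question, so count a few matched wells too.

To see whether alamarBlue is usable in your hands, read it in vehicle and highest-dose wells, then assay DNA in those very wells. Divide the fold change in fluorescence by the fold change in DNA. Anything above one means surplus fluorescence for the DNA present.

Don't substitute a drug-only blank. With abiraterone acetate it comes out clean despite the artefact, and with enzalutamide its behaviour is unknown.

Keep alamarBlue only if it follows DNA. If the quotient goes up with drug on repeat plates, make your statement from DNA or counts.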